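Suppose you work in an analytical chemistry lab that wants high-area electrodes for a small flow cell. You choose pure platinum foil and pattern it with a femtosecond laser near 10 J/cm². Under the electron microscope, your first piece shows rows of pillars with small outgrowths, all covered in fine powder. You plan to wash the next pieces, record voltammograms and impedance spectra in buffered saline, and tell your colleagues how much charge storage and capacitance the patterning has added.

Most of you would reach for the ultrasonic bath. On similarly textured Pt-10Ir, however, one minute in ethanol can tear away 5–10 µm pieces of the texture itself. Charge storage and capacitance fall, and what remains still looks beautifully rough. A CO₂-snow jet leaves that alloy about as stable, takes smaller pieces, up to 2–4 µm, and generally preserves more performance. Pure platinum is untested, so start with snow and check for yourself.

Begin by securing the foil and aiming at the laser spot, about 30° to the stage. Spray some pieces after texturing and others during it. The first timing leaves ablation alone. The second can work better at high fluence, but smooths one flank of the pillars and takes away roughly a sixth of the fluence, so measure what gets through.

Now comes your most important check. Image exactly the same places before and after spraying, at about 1,000×, 5,000× and 20,000×, and measure whatever disappeared. Adjust distance and time to the least aggressive spray that removes the powder. Pieces sprayed during lasing have no earlier state to image, so compare them with separate foils.

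Then stress at least three electrodes per condition, uncleaned controls included. Use 45 cycles in phosphate-buffered saline at 50 mV/s, between −0.6 and 0.8 V against Ag/AgCl, imaging before and afterward. For shallow texture, reconstruct heights from views tilted 0° and 15°. Root-mean-square height and developed area ratio, meaning true area over projected area minus one, should move much less than in controls. For deep pillars, compare the images themselves, allowing for gray saline residue.

Last, choose among the stable surfaces. Divide ∫|I|dt over one cycle by geometric area, and get capacitance per area from a Randles fit. Do not expect impedance at 1 kHz to settle the choice. If the unwashed foil stores the most charge, remember that some of it sits on powder that can come off.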